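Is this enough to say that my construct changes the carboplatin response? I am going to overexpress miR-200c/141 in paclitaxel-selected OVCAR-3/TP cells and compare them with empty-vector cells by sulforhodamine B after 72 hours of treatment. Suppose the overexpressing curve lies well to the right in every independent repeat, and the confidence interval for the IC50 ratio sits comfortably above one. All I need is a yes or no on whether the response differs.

That would be enough, and the answer would be yes.

The three-day result to distrust is a lack of difference. In OVCAR-3 cells with miR-200c or miR-141 inhibited, for instance, substantial carboplatin resistance goes unseen at 72 hours and appears at 120. Anyone who wants to claim unchanged sensitivity needs the longer exposure first.

In your scenario, the curves have already separated, and they have done so with carboplatin itself. You only want to know whether the response differs, so two further days of treatment are unnecessary. An early shift is also what to expect in your system, because resistance from miR-200c/141 overexpression in OVCAR-3/TP is visible at both times.

Analyze the plates in the ordinary way. Set each line's untreated wells to 100%, fit the curves for each repeat, and calculate IC50(overexpressing)/IC50(empty vector). Base the confidence interval on the independent repeats. If the numbers come out as you describe, state that overexpression increases carboplatin resistance after a 72-hour exposure, give the ratio and interval, and move on.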